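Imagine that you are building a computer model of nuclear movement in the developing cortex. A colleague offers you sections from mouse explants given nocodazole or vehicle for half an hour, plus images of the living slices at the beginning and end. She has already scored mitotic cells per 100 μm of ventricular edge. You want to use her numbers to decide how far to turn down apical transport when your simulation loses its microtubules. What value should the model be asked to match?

Most people would divide treated density by control density and tune transport until the simulation gives that ratio. The flaw is that this charges the whole difference to transport, although the drug also reshapes the tissue. When microtubules go, tall cells become squat, the wall thins, and the apical surface can lengthen by a factor of about 1.2 to 1.3. Spread the same mitoses along that longer edge and you lose roughly twenty percent of your density. Your model would invent a transport defect to explain it.

So go back to her live images. Find two landmarks on each slice and follow the curved ventricular edge between them at both times, along the direction she sectioned. Take the after-to-before ratio for the drug and divide it by that ratio for vehicle. Call the answer s. Had she kept only fixed material, you would divide treated by control length between matched landmarks in littermates.

Now multiply each treated density by s. Written out, that is s times one hundred times the count, over traced length in micrometers. Divide by control density, and you have the target for a model with a fixed surface. Keep the raw value, s and the corrected value together, and repeat the fit across the uncertainty in s.

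Please don't borrow my round numbers. Results across laboratories are mixed, so confirm spreading in her tissue by looking at wall thickness or ZO-1 outlines. Pay attention to mean endfoot area. If it shows equal stretching in both directions, fixed-thickness sections require s squared, and your supposed reduction may change sign.

Finally, even the corrected target cannot determine transport by itself. Nocodazole can delay mitotic exit, keeping cells at the surface while fewer new ones arrive. To pin down the transport parameter, you will have to track living nuclei.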